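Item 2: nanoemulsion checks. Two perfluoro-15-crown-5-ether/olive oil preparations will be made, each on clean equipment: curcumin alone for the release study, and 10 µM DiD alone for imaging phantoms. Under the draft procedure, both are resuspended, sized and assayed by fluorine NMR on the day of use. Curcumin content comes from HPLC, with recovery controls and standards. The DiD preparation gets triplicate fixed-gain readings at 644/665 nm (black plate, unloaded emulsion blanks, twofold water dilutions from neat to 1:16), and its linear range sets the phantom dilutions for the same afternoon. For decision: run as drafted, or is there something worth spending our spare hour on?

Curcumin and DiD are in separate preparations made on clean equipment, so curcumin cannot quench the dye or contribute to its reading. Its own content comes from HPLC with standards and recovery controls, which would expose poor extraction from the oil. That leaves the DiD series as the place where an extra hour might matter.

Suppose fluorescence halves neatly with each dilution. Scattered light could do that too, with excitation and emission only 21 nm apart, but the unloaded emulsion blanks measure that contribution. Free dye is an unlikely source because DiD is very lipophilic and barely fluoresces in water. Self-quenching within droplets could hide beneath a straight line, since adding water leaves the local dye concentration unchanged. Yet the phantoms will contain those same droplets, so a constant reduction in brightness wouldn't alter which dilutions to choose.

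Suppose instead the readings flatten or barely rise above the blank. At 10 µM, DiD has an absorbance of roughly 2.5 per centimeter, and the emulsion is turbid, so I would not be surprised by flattening near neat. Detector saturation at fixed gain would look similar. In either case those points fall outside the linear range, which is what the series is there to find. By 1:16, dye absorbance across a few millimeters is around 0.05, so the dilute end has a reasonable prospect of being usable. If scattering spoiled even that, or the signal were simply too weak, the planned readings would show it before any phantom was made.

Dense perfluorocarbon droplets can settle and make aliquots uneven, but resuspension is already specified, and the triplicates would reveal erratic sampling. Droplet growth or loss of fluorocarbon during storage is covered by sizing and fluorine NMR on the day. Making the phantoms that afternoon leaves little time for the material to change after it has been characterized.

I can't identify an additional measurement likely to change either the phantom dilutions or the curcumin assay. I would run the procedure as drafted and leave the spare hour free.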